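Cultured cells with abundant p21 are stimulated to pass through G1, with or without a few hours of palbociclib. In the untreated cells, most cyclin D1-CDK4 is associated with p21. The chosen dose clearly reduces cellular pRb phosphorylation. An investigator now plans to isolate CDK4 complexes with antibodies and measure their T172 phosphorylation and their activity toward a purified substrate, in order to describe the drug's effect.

**1. What should cyclin D1 and p21 precipitates show?**

Expect both measurements to hold steady with cyclin D1 and to fall with p21. It is tempting to predict matching decreases from the untreated composition, but the drug apparently leaves active CDK4 without p21. Only the cyclin antibody recovers that pool, and washing should free it of inhibitor.

**2. How should the investigator measure and interpret this?**

She should precipitate cyclin D1, cyclin D3 and p21 separately from one lysate and report the CDK4, cyclin and p21 recovered. She then calculates activity per CDK4 and, from two-dimensional gels, the most acidic form over total CDK4. Whole-lysate phospho-pRb over total pRb determines whether the dose works. Surviving cyclin-associated activity warrants no increase, and the p21 decrease is nonspecific.

**3. Which checks are needed, given that the evidence is qualitative and from one line?**

Roscovitine throughout stimulation should lower cyclin-bound T172 phosphorylation, showing that a loss is detectable. After palbociclib, active cyclin D1 complexes should remain in lysate depleted of p21.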